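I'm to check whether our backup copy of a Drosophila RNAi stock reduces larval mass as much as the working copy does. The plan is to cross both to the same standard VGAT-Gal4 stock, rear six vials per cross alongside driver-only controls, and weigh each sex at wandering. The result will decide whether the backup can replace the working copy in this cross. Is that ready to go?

One marker chooses the affected cells here, and markers often extend to populations that their names omit. That misleads whenever the outcome is attributed to the named type, as when a mouse dopamine neuron reporter also collects other neurons and their RNA gets called dopaminergic.

Larval VGAT-Gal4 does include the growth-regulating insulin-producing cells. Gad1-Gal4 doesn't, and neither is purely GABAergic. To locate a size effect, I'd have to test and subtract those cells, even with both drivers agreeing and insulin signalling intact.

But I'm not locating anything. The insulin-producing cells could cause the entire reduction, and my comparison would hold, since both copies face the same driver. I'll run it as written, on one food batch at equal density, and compare the two reductions using vial means.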